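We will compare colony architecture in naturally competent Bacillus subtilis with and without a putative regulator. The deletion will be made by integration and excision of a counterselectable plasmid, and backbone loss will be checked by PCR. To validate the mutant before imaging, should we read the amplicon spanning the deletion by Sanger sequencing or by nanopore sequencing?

Sequencing that amplicon is the usual validation, but on either instrument it describes only the native locus. Clones built this way can retain the gene elsewhere, although the evidence is slight and the cause unknown. We will therefore look for the gene directly, starting with PCR whose two primers sit within the deleted region and match no paralog. Controls will comprise parental DNA, water and an unrelated locus from each clone. We will use whichever sequencing service is cheaper, and image only correctly edited, vector-free clones that give no internal product with valid controls.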